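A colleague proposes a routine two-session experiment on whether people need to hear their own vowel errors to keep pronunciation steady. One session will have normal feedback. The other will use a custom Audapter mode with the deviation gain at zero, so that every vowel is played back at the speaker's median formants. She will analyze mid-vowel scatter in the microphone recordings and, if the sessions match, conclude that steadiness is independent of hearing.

Review: That conclusion would not follow. At gain 0, this mode leaves about half the deviation in the recorded feedback at mid-vowel, and the occasional speaker gets no reduction. Its good average accuracy when magnifying offers no assurance about shrinking. Whether the remainder arises in live processing or partly in the offline analysis, she cannot claim to have shown complete removal.

She should save the headphone channel too, and track F1 and F2 in both signals over 40–60% of each vowel. Each formant becomes c = 1200 × log2(F / median), using the speaker's baseline median for that vowel, and each trial gets a distance D = sqrt(c1² + c2²). Every speaker then has a ratio, R = mean heard D / mean produced D, with the normal session run at gain 1 as the control.

Matching sessions would mean only that the measured reduction had no detectable effect. I recommend proceeding as a study of partial attenuation, with R reported beside the gain and an advance rule excluding anyone whose attenuated R is 1 or more.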